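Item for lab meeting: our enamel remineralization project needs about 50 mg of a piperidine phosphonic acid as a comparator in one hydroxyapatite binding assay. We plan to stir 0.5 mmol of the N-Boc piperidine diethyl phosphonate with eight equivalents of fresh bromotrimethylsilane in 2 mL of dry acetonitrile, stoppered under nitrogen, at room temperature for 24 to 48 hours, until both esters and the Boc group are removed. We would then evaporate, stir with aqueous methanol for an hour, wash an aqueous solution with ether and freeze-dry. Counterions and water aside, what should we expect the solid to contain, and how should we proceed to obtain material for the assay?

Assuming a simple piperidine phosphonic acid of about 165 g/mol, 0.5 mmol gives roughly 80 mg, so the scale is adequate. Eight equivalents of bromotrimethylsilane should cover both esters and the Boc group, and aqueous methanol will hydrolyze the silyl esters. Silicon residues should evaporate or go into ether. Any tert-butylacetamide formed from the solvent is neutral and should be at least partly removed in the workup.

But loss of the ester and Boc signals only tells me those groups have left, and I need to follow where they go. Ester cleavage releases 1 mmol of bromoethane, about 0.4 M, which stays in a stoppered flask for up to two days while a secondary amine is being unmasked. Nitrogen held as a silyl carbamate or hydrobromide would be protected. With fresh reagent and dry solvent, however, I can't count on enough HBr to keep it protonated, and free or silylated piperidine could be ethylated. I therefore expect the desired acid, possibly mixed with its N-ethyl derivative and perhaps a little quaternary salt. I can't predict the proportion.

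Would I remove or notice it? The N-ethyl acid is also water-soluble and involatile, so it survives the ether wash and freeze-drying. Its phosphorus signal could be nearly identical, and the recovered mass would look reasonable. It would probably bind hydroxyapatite too, giving a believable comparator value for a mixture.

Aqueous acid avoids this by keeping the amine protonated while removing all three groups, and a simple piperidine phosphonate should tolerate it, provided ours has no other acid-sensitive functionality.

The risk of carrying an N-ethyl impurity into the assay is enough for me to change the route. I'll reflux in 6 M HCl until ester hydrolysis is complete, probably overnight or longer, then evaporate repeatedly from water and freeze-dry. Before the assay I'll run one proton NMR with an internal standard, to confirm that no O-ethyl or N-ethyl signals are present and establish the content by weight.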